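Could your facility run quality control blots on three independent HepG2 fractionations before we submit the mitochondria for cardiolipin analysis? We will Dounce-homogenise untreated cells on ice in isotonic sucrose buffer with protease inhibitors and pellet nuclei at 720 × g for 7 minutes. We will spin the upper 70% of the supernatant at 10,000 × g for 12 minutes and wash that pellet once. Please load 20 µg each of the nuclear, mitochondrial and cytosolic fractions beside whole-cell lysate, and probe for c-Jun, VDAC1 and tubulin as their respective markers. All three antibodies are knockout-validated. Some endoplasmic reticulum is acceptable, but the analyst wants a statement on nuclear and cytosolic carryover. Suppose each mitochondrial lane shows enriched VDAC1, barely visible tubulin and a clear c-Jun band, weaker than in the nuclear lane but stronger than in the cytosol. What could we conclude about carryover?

Enriched VDAC1 would show that the pellet concentrates mitochondria, and the faint tubulin would be informative too. Microtubules largely depolymerise on ice, so tubulin should follow the soluble material. Provided it is strong in the cytosolic lane, its near absence from the washed pellet would support low cytosolic carryover.

The c-Jun band takes more thought. Knockout validation makes a cross-reacting protein unlikely, and agreement across three preparations argues against a pipetting slip. Trapped cytosol cannot readily explain it either, because the band is stronger than in the cytosol itself while tubulin is depleted. Intact nuclei should pellet at 720 × g, and taking only the upper 70% keeps you well clear of them. Fragments of nuclei broken by the Dounce, however, could stay suspended and then come down at 10,000 × g.

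Does finding c-Jun mean that such fragments are present? That follows only if the protein stays with nuclear material. It is a mobile transcription factor that exchanges on and off DNA, so it can leak during homogenisation and bind other organelles, and a pool associated with mitochondria in the living cell cannot be excluded. Either could give your pattern with very little nuclear debris. You could therefore reject good preparations by calling the band contamination, or pass dirty ones by calling it mitochondrial. Nor would its intensity give a percentage carryover, since 20 µg represents a different share of each fraction.

Structural nuclear proteins would separate these explanations. Histone H3 tracks chromatin, while lamin B1 tracks the lamina attached to the nuclear envelope, whose lipids could dilute your cardiolipin. If both were barely detectable in the mitochondrial lanes and strong in the nuclear lanes, I would be fairly confident that nuclear carryover was low despite the c-Jun.

From the three markers alone, I would report enriched mitochondria with low cytosolic carryover and nuclear carryover unresolved. Let us add H3 and lamin B1 on the same fractions before you give the analyst a nuclear statement.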